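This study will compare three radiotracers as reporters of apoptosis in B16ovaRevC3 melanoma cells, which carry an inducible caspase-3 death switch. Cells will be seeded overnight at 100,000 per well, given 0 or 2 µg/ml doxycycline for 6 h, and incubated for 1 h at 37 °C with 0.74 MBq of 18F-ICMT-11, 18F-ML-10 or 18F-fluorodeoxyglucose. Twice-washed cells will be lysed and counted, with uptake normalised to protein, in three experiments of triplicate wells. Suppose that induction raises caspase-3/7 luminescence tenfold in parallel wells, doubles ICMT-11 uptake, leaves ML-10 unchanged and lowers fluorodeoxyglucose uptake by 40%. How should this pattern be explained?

I need to ask what separates the treated wells from their controls besides caspase activation. The obvious difference is doxycycline itself, which can inhibit mitochondrial translation and alter metabolism. To explain this pattern, though, it would have to raise caspase activity tenfold within six hours at 2 µg/ml. That is an ordinary induction dose, and direct toxicity generally needs much higher concentrations or longer exposure. Existing respiratory proteins would largely persist over six hours, and mitochondrial inhibition would tend to increase glucose uptake. Parental cells given doxycycline would confirm this, but I expect little effect.

The other difference is that dying cells detach more easily, so washing will not remove the same population from both groups. Protein normalisation corrects for the amount of material lost, but not for preferential loss of the most apoptotic cells. That could shrink the ICMT-11 increase and conceal a small ML-10 response. Yet the retained cells bind twice as much ICMT-11 and take up less glucose, so affected cells are evidently still being counted. Washing is unlikely to have erased a strong ML-10 signal while sparing both of those changes.

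I also would not expect tenfold luminescence to mean tenfold uptake. The luminescent assay measures substrate turnover against a low background, whereas ICMT-11 must enter cells and bind active enzyme, on top of nonspecific retention.

So I read the pattern as real, switch-driven apoptosis, reported through three different processes. ICMT-11 doubles because it binds activated caspase-3/7. Fluorodeoxyglucose falls by 40% because dying cells transport and trap less glucose, an indirect change that is not specific to apoptosis. ML-10 depends on membrane changes in cells that remain intact, and these have not produced detectable accumulation at this time point. ICMT-11 is the best direct reporter under these conditions, although that does not establish that ML-10 would fail at other times or in other models.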